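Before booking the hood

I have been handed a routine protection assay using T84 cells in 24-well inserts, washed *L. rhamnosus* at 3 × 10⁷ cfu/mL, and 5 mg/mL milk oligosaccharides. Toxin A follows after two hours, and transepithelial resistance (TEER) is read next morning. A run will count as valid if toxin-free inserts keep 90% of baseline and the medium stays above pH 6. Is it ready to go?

I see one fixed dose of something alive, vouched for by two checks that don't measure its benefit. A population that begins large can fill its space without help, so any advantage from a helper may be gone by morning. Checks of general well-being needn't reveal that.

The sugars are my helper, and lost growth advantage is a possible, partial reason why protection fails above 10⁷ cfu/mL. I'm above that line, so I'd probably record a working combination as inactive.

Both validity rules mislead in this particular system. Too many bacteria depress TEER only once toxin is there, so the first passes an overdose. Protective cultures drop to about pH 5, so the second rejects success.

It isn't ready. I'll remove the pH cutoff and stop treating toxin-free TEER as approval of the dose. My working inoculum becomes 10⁵ cfu/mL, tested within a challenged tenfold series from 10³ to 10⁸, with and without sugars. I'll keep whichever dose puts the combination furthest above the sum of its parts, and confirm it on another day.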